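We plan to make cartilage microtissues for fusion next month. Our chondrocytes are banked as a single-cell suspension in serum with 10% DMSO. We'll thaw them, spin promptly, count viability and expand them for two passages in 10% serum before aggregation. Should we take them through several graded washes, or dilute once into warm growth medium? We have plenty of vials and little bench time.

Most people would worry about DMSO toxicity, but your prompt spin removes it either way.

The subtler issue is trusting one percentage, since heavy losses in a small, important subgroup barely move a population average. When intact cartilage microtissues are thawed into serum-free medium, that subgroup is the surface. Its cells can die, presumably from abrupt protein withdrawal, and apparently remain trapped in matrix, leaving pale seams after fusion despite good overall viability.

Your cells will have no such outer layer when they thaw. In ordinary monolayer recovery, dead cells fail to attach and leave with the medium, so your microtissues will be built from the survivors' descendants. Use the single dilution. Add each 1 mL vial to about 10 mL of warm growth medium, spin gently, count and plate, then change the medium the next day.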